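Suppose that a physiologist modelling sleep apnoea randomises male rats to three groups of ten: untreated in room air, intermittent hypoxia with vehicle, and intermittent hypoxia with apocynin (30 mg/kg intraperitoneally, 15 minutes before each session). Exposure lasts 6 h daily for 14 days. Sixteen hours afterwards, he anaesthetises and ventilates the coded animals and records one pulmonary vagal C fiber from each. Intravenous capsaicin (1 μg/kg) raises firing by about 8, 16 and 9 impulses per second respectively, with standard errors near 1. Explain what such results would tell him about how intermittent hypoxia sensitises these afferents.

Put 8, 16 and 9 on the board. Each difference has a standard error of about 1.4, so hypoxia clearly doubles the response, and apocynin removes roughly seven of the eight extra impulses per second.

Could apocynin simply dampen C fibers in any rat? We have no room-air group on the drug, so let's size that up. It would need to nearly halve ordinary capsaicin responsiveness about 22 hours after the last dose. Apocynin is cleared quickly, and capsaicin opens TRPV1 directly without needing oxidant production. Lasting suppression that large, which also happens to land at the control value, is much less likely than prevention of sensitisation. The injections themselves can't explain the protection, since both hypoxic groups receive them.

We should also ask how precisely apocynin identifies the mechanism. It is used as an NADPH oxidase inhibitor, but it has other antioxidant and anti-inflammatory actions. That limits our confidence about the enzyme responsible, while still fitting the expectation that repeated hypoxia and reoxygenation generate oxidants.

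We can therefore tell him that two weeks of intermittent hypoxia sensitises pulmonary C fibers to capsaicin, that this persists for at least 16 hours, and that apocynin largely prevents it. The likeliest reading is that reactive oxygen species drive most of the sensitisation, with NADPH oxidase a plausible source. These recordings leave open whether the oxidants act on the nerve endings directly or through inflammatory mediators, and whether TRPV1 itself or general excitability has changed.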